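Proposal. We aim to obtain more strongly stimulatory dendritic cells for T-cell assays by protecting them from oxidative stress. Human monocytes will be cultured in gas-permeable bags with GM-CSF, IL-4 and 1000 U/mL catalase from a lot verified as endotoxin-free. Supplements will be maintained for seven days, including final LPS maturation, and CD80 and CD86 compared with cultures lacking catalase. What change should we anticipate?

Review. Most readers will worry about endotoxin in the enzyme, but your verified lot answers that.

My concern is that the protection consists of withdrawing a normal cellular product, from outside, for the whole of development. Cells are active suppliers, and sustained withdrawal can alter the supply. A cleaner medium therefore doesn't guarantee less peroxide in the monocytes. Should the markers disappoint, you might decide either that you need more catalase or that you have removed an essential oxidant, and both could send the project the wrong way.

Expect CD80 and CD86 to fall. Under these conditions, extracellular H₂O₂ declines by about a third, yet the intracellular oxidant signal climbs by over half. That direction is a particular property of these cultures and rests on modest evidence. The probable explanation is increased production, so the supplement may impose the very stress it was meant to prevent.

Before committing to bags, run a plate pilot with and without catalase, giving each condition vehicle, MitoQ or DPI. Start at 20 nM and 10 µM respectively, and titrate for reduced oxidant signal in healthy cells. Pair Amplex UltraRed measurements of the medium with CellROX staining of the same cultures. If internal oxidants are suppressing maturation, catalase alone should give brighter cells with less CD86, and adding either compound should move both readings back towards control.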